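At 37°C, the enzyme used to tag accessible DNA gives a stronger promoter signal in unfixed nuclei than it does at 55°C. Formaldehyde-fixed nuclei behave the opposite way, possibly because crosslinks protect them from heat. Testing both at 37°C therefore exaggerates their difference: any common setting flatters the material that it fits best.

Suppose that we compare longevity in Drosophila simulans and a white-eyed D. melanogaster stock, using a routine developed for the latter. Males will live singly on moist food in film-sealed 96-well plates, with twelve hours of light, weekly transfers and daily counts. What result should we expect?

The borrowed routine, like 37°C, was fitted to one of the things being compared, and D. simulans is in the position of the fixed nuclei. The particular hazard has to be learned from fly husbandry. Some melanogaster strains die early on weekly changes, apparently because water condenses in the wells, while others live normally. We should therefore suspect, without being sure, that D. simulans will look shorter-lived than it is, and that the gap will be credited to ageing.

To find out, run both species with weekly changes and with changes every 2–3 days, beside ordinary vials, for the full assay. Let the food cool and its surface dry before sealing, and note wet or stuck bodies. If housing contributes, frequent changes should narrow the gap. Larger wells are a poor substitute, since in melanogaster they don't help and may harm older flies. Use the 2–3 day interval for both species unless both prove to tolerate a week.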